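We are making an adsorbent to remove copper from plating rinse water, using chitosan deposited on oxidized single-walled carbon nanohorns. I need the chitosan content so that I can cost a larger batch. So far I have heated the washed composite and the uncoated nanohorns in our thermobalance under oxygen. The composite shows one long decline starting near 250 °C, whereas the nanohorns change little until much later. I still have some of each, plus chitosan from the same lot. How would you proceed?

Most people would subtract the nanohorns' loss from the composite's and call the difference chitosan. That works only if coating leaves the carbon's stability intact. Polyamine-coated oxidized nanotubes appear to combust with their coating, which can double or triple the estimate despite a blank. Whether your nanohorns do so is uncertain, but one long decline gives you no way to separate the components.

I would base the costing on elemental nitrogen. First, wash out unattached chitosan and any nitrogen-bearing reagents, and dry all three materials well. Next, have each analysed for CHN in replicate. Use your own chitosan lot in the form deposited, because deacetylation and salt formation affect its nitrogen content. Then calculate chitosan wt% = 100 × (N_composite − N_nanohorns)/(N_chitosan − N_nanohorns), and assign the rest to nanohorns.

Chitosan is only about 8% nitrogen, so make sure the increase stands clear of the analytical noise. Finally, compare the answer with your curve. If much more mass disappears than the chitosan and bare nanohorns account for, the support is probably burning early.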